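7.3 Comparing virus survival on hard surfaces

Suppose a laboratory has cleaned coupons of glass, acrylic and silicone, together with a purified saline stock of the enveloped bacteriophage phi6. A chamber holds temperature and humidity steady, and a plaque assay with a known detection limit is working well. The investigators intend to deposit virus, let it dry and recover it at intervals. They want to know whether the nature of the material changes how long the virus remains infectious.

Give every material the same number of infectious units per square millimeter wetted. Identical drops fail to do this, because 2 µL covers about 12 mm² at a contact angle of 20° but only 2.5 mm² at 100°. The bead is nearly five times denser, which alone might roughly triple its survival time.

Measure footprints from scaled photographs and choose a density several logs above detection. Where liquid will stay in place, spread one dose and volume over equal marked areas. Otherwise, prepare a suspension for each material at target density × footprint / drop volume, and report the resulting doses and drying times. Include a series at one tenth the density.

Follow titers until they are undetectable, estimate when each fitted curve crosses the same limit, and plot those times against density on logarithmic axes. Separation at equal density suggests an effect beyond spreading. Since the evidence is limited to glass and coated glass, verify on acrylic that doubling dose and area together gives similar survival.

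If the question concerns natural splashes, spreading belongs in the answer. Keep identical drops and state their densities.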